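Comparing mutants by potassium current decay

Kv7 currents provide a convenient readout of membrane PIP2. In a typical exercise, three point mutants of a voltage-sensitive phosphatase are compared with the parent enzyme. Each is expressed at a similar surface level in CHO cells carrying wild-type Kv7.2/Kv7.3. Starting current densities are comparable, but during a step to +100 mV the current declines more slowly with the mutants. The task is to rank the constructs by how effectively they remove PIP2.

Decay half-times are an appropriate basis for this ranking. They become hard to interpret when the channel itself differs between groups. A channel mutation may alter both the amount of PIP2 required and the speed of the response, allowing a current to persist during depletion even though the channel needs more lipid. Such comparisons call for basal current densities and rescue by increased PIP2 synthesis.

In this exercise, all the mutations lie in the enzyme. Every cell reports through the same wild-type channel, whose lipid requirement and response kinetics are common to all groups. Slower decay can therefore be read as slower PIP2 removal.

Record a baseline at −20 mV for 2 seconds, then step to +100 mV for 10 seconds. Subtract leak, normalize to the current early in that step and find the time at which half remains. Half-times are useful because the decline may be sigmoidal. If a trace never falls that far, report its half-time as exceeding the pulse. Allow full recovery between sweeps, and compare groups using confidence intervals across cells. The shortest half-time identifies the most effective enzyme at that voltage.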